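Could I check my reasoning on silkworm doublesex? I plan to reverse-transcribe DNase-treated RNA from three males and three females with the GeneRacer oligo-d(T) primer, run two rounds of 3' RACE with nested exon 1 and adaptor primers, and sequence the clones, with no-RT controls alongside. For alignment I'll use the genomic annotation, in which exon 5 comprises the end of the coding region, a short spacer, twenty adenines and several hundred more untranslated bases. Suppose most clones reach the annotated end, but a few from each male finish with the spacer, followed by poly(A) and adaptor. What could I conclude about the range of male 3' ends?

Let's draw exon 5 as the primer meets it: coding sequence, spacer, twenty adenines, several hundred more bases, and finally the real tail. That gives oligo-d(T) two places to sit on one full-length RNA. Twenty consecutive adenines make an excellent priming site at reverse transcription temperatures, and extension from there gives us a clone reading spacer, poly(A), adaptor. That is exactly our short clone.

How often would this have to happen? We only need a few clones per male, and the shorter product is favoured in both PCR rounds and in cloning. Even modest internal priming would be enough, so we should expect these clones even if every transcript reaches the annotated end.

Do our checks help? DNase and the no-RT controls address genomic DNA, but this product comes from real RNA and needs reverse transcriptase. Nesting confirms that it is doublesex, and all three males carry the same adenine run, so the artefact would recur in each. Females would probably show it too wherever their transcripts include this stretch. Counting adenines in the clones helps little, because the primer supplies them and homopolymers slip during PCR. A real cleavage site here remains possible, and an AAUAAA roughly 10 to 30 bases upstream would make it more plausible, but would not establish it.

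So we can conclude that males use the annotated 3' end, while the short clones are most likely internally primed copies of that same transcript. They give us no evidence for a second male end, and they would encode the same protein anyway. To test for one, we can ligate an adaptor to the RNA's 3' end, reverse-transcribe from that adaptor, and amplify with a doublesex primer. We would report a shorter isoform only if we recovered molecules with the spacer, a tail clearly longer than the twenty encoded adenines, and then the ligated adaptor.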